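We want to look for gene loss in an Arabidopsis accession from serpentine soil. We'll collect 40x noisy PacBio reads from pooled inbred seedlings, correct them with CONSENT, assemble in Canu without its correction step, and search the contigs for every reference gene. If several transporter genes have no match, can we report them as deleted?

You would be inferring absence from the output of a pipeline with a transplanted stage. When a program screens material that was prepared to someone else's standard, it can throw out good data, and whatever it discards looks as though it never existed.

Your transplant is CONSENT, whose residual errors probably trip Canu's overlap and trimming filters. Any genes in the discarded regions would score as deleted, so you would overestimate gene loss, perhaps enormously. On real plant reads at this depth, the combination can omit a third of the genome and shorten NGA50 about thirtyfold, even when miniasm does well with those reads.

So no, you couldn't report them yet. Assemble from raw reads with Canu's correction switched on. Before searching for genes, confirm that total length is near 120 Mb and that nearly all of it lies in contigs over 50 kb. Do this on the full dataset, because a small or simulated trial can look healthy. If you want miniasm as a second opinion, compare correcting first with assembling raw reads and polishing, since correction can fragment its output as well. Finally, require raw reads that span each proposed deletion junction.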